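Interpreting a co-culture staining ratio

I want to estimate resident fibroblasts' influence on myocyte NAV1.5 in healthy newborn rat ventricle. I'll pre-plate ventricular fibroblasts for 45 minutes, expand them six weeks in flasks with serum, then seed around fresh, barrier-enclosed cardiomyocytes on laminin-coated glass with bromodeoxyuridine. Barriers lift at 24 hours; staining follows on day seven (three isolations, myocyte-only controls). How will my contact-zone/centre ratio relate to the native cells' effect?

Your ratio will describe the local effect of culture-activated, myofibroblast-like cells, and it won't give a dependable estimate of what resident fibroblasts do in healthy newborn ventricle.

The deciding step is the six-week expansion. Cardiac fibroblasts on stiff plastic in serum begin acquiring α-smooth muscle actin stress fibres within days, so after six weeks most are likely to be activated, and some may be senescent. They differ from resident cells in matrix production, contractility, coupling to myocytes and secretion of factors such as TGF-β. These are the very routes by which they could influence NAV1.5, so your ratio could exaggerate, understate or even reverse the native effect.

The controls don't remove this difference. Myocyte-only cultures account for edge and barrier effects, and bromodeoxyuridine limits division without reversing activation. Three isolations will simply reproduce the same altered state three times.

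To get closer, use freshly pre-plated fibroblasts from the same isolation as the myocytes. Seven days on glass will also promote activation, so use a soft laminin-coated gel, roughly 5–10 kPa, with as little serum as practical. Compare α-smooth muscle actin at seeding and harvest with that in newborn ventricular sections, and keep the six-week cells as a deliberately activated comparison. Staining those sections for NAV1.5 and a fibroblast marker would also show whether a similar spatial relationship exists in the tissue.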